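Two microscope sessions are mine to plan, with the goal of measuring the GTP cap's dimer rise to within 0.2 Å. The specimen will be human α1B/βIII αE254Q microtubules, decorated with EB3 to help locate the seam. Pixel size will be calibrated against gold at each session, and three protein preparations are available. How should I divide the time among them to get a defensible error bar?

Magnification error is the standard objection, and the gold calibration answers it. But I'd be measuring the period of a repeating structure with an engineered change in every repeat. Neighbours that are all nudged the same way can settle into a different packing, and they will do so in every preparation. Agreement among replicates says nothing about that kind of error.

Something of the sort probably happens with Q. Undecorated, its rise is 82.3 Å, whereas the best mimic gives 83.2 Å and GDP gives 81.5 Å. It shows half the expansion, and the gap is over four times my target precision. There is also a fact I couldn't have reasoned out: EB3 brings both mimics to 82.9 Å. I would get a tight error bar on an EB3-imposed spacing, with no hint of trouble underneath.

The specimen has to change before I allocate any time, because pure Q is a poor likeness of the cap. For each preparation I'll start from 20% Q and 80% αE254N, fit plus-end speed against Q fraction with a saturating exponential, and take the wild-type match. I'll stay at or below 30% Q, above which curved growth returns. Nucleation and persistence length will be my independent tests. Then I'll split both sessions evenly among the three validated mixtures, omit EB3, and calculate the error from separate unsymmetrized reconstructions of their 13-protofilament microtubules.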